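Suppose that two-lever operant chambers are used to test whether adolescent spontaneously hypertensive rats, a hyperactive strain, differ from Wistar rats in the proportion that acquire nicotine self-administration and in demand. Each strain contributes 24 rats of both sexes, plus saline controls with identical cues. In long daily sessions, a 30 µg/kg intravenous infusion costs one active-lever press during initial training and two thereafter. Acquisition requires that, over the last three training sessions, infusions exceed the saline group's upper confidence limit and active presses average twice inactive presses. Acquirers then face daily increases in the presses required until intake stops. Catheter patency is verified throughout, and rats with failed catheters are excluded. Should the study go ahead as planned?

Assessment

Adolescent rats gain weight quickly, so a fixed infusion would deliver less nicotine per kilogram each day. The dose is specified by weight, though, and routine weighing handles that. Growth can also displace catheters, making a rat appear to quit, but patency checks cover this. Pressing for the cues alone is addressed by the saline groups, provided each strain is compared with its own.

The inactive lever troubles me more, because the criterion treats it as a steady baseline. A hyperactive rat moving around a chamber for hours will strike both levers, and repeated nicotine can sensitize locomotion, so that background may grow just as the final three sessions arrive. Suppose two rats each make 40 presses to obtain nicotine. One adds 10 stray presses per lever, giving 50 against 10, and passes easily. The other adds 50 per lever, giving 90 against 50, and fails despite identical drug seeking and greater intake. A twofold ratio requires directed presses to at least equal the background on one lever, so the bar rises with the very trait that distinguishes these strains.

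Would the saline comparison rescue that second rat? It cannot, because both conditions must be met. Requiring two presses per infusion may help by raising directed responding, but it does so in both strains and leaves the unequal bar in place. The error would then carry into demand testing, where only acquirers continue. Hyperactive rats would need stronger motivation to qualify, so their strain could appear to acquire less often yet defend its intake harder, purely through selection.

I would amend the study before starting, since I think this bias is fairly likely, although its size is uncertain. What would separate my second rat from one that merely hits both levers? Any score taken during training has the same weakness, which is that nicotine is so cheap that a rat need not choose a lever to get plenty. The daily price increases remove that option. A rat defending its intake must multiply its active presses, while it gains nothing from the other lever. If directed presses rose from 40 to 200 against the same background, it would score 250 against 50 and pass easily.

That arithmetic shows what could happen, without proving that rats behave so. Experimental findings with nicotine suggest that some do discriminate late, narrowing an apparent strain gap, but the support is slim and your own lever records must confirm it.

Let rats that pass the infusion criterion alone enter escalation too. Those reaching the twofold ratio within a window chosen beforehand become late acquirers and contribute to demand, while the rest remain nonacquirers. Do not reapply the intake threshold, since consumption falls with price, and report both early and final proportions.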